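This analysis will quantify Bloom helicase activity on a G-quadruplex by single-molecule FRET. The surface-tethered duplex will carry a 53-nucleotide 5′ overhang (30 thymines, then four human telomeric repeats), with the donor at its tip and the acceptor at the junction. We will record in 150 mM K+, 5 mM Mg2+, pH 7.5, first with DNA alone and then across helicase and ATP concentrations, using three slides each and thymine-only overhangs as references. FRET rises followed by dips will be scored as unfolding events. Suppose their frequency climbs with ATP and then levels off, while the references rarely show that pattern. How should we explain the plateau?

The quadruplex shares its overhang with a 30-thymine loading spacer, and flanking DNA can lower quadruplex stability. For that to change our reading, the repeats would have to be largely unfolded before the helicase arrives. This is unlikely. Four human telomeric repeats in 150 mM K+ melt at roughly 60–70 °C, so a modest flanking penalty leaves them predominantly folded at assay temperature, and thymines offer no strong competing pairing. Folding should appear in the DNA-only recordings as higher FRET than in a thymine overhang of similar length. The scarcity of rise-and-dip patterns in the references also ties the events to the quadruplex.

We will therefore interpret the plateau as ATP saturation of helicase-driven unfolding. At low ATP, the enzyme waits for nucleotide as it reels in the overhang and works against the quadruplex, so adding ATP increases event frequency. At high ATP, that wait becomes negligible, and the pace is set by other steps, such as hydrolysis and product release, quadruplex disruption, refolding or enzyme loading.

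At each helicase concentration, we will fit frequency to f = fmax[ATP]/(K½ + [ATP]), estimating uncertainty across the three slides. If fmax rises with helicase concentration, loading contributes to the limit. If it does not, the limit lies within the cycle of the bound enzyme and its substrate. We will report fmax as the ATP-saturated frequency of unfolding events and K½ as the apparent half-saturating ATP concentration.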